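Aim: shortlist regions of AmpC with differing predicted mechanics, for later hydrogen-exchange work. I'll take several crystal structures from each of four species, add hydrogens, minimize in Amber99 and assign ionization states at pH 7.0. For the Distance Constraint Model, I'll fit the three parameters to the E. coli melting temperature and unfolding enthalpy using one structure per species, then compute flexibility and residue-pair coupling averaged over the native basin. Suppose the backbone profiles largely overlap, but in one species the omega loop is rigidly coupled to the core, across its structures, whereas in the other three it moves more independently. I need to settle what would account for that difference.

I start with what makes a loop rigidly coupled in this model: enough constraints must join it to the core to remove their relative motion. AmpC has roughly 360 residues and several hundred hydrogen bonds, but perhaps only ten to twenty tether the omega loop. A rigid body has six relative degrees of freedom, and each hydrogen bond supplies several constraints, so two or three extra contacts could tip a marginal loop. That is around one percent of the network, easily compatible with overlapping backbone profiles.

My main concern is that three parameters fitted to two observables are underdetermined, and each species' structures share one fit. Their agreement therefore doesn't test the parameters. Could a different fit produce the coupling? The parameters act across the whole protein, and matching the same melting temperature and enthalpy limits their net effect. As a rough estimate, a shift of 0.2 kcal/mol changes a constraint's odds about 1.4-fold, whereas a good hydrogen bond of a few kcal/mol is nearly saturated in occupancy and a missing one contributes nothing. A parameter shift large enough to lock this loop should also stiffen other marginal loops. The overlapping profiles argue against that, though rerunning all four species with one parameter set is an easy confirmation.

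I also consider whether a ligand or lattice contact has arranged the loop. That could readily supply two bonds in one crystal, but would have to recur across that species' structures and be absent from the others. It becomes a serious explanation only if the entries share such a feature.

I would attribute the difference to species-specific hydrogen bonds and salt bridges between the omega loop and core. I would identify contacts that persist only in the coupled species, map them to sequence substitutions, and remove them computationally to see whether coupling disappears. The loop and its core partners belong on the shortlist, remembering that hydrogen exchange reports local protection and tests coupling best when one of those contacts is mutated.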